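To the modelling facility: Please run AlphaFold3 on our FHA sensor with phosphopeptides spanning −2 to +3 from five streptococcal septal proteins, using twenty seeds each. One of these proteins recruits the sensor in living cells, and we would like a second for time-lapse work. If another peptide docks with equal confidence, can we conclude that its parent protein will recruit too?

Thanks for the request. It asks an excerpt to predict the behaviour of the whole molecule. Trimming discards any distant contacts, and a model of one pair says nothing about which partner is most available in a cell.

Your five peptides could look equally good for just those reasons, and you might build a time-lapse strain around a protein that recruits nothing.

An FHA sensor's cellular target cannot be read from the local phosphopeptide. Please send full sequences with the phosphosites marked. Even whole non-recruiters can score well, so we will compare interfaces and predicted aligned errors, seeking outside contacts peculiar to your known target. These will be hypotheses for you to test by mutating the substrate, the sensor and both, with checks on phosphorylation, sensor abundance and aggregation. Please also image several domains with differing peptide preferences. If all follow the same protein, suspect phosphosite abundance or accessibility, which our scores will not measure.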